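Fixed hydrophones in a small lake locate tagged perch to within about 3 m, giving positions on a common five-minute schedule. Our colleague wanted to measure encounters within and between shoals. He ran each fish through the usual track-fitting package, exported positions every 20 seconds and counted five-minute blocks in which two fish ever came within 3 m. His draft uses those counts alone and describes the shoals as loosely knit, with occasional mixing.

Acoustic positions are calculated from the arrival times of tag signals, and each carries error. The package smooths that error one fish at a time, with nothing to hold a shoal together. Because the encounter distance matches the error, small corrections can carry neighbours out of range. Adjacent predictions share much the same shift, so an entire block can be lost despite his generous scoring rule. The fits may reveal real mixing while removing more shoal-mate encounters than they add.

Before calling the shoals loose, he should apply the 3 m rule to the original positions and compare positive blocks per day for every pair. He should tally new, vanished, rising and falling pairs, keeping shoal-mates separate from the rest, then examine fitted distances during the originally observed encounters. Wherever these disappear, both rates belong in the draft.

He should also vary the distance and the model. Accuracy for cohesive groups is not established, so thinning simulated shoal tracks with realistic error would show how many encounters his procedure misses or invents.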